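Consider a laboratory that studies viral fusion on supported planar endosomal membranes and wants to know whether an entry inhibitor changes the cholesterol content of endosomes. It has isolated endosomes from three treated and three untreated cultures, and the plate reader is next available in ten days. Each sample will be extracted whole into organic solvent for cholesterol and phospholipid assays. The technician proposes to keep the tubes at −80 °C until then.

The right storage depends on what a sample must do afterward. Freezing is a hazard when endosomes must later spread into a planar bilayer for fusion measurements, because the resulting membrane can be malformed and dock virus without allowing it to fuse. Endosomes meant for that purpose are refrigerated and used within two weeks.

Here, every sample goes straight into solvent. No bilayer has to form, and the result depends only on the lipid molecules present. The technician's proposal is appropriate.

Freeze the samples promptly in tightly closed tubes, and thaw each one once, immediately before extraction. Process treated and untreated samples together so that they share the same handling, and include an extraction blank. Read cholesterol and phospholipid against their respective standard curves, keeping the samples within the linear range. For each culture, divide moles of cholesterol by moles of phospholipid to allow for differences in the amount of membrane recovered. Then compare the ratios between the groups, treating each independent culture as one replicate.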